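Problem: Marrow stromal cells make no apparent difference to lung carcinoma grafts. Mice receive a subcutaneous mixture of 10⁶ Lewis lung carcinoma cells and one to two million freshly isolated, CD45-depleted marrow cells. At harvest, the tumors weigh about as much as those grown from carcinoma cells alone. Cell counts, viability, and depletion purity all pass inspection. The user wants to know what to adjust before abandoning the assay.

Possible cause: The mixture may contain too much stroma. Against melanoma, these cells can inhibit growth plainly when outnumbered ten to one, barely when numbers are equal, and undetectably when they outnumber tumor cells two to one. Increasing the dose after a failure can therefore lead further from the useful range.

Action: Drop to 10⁵ stromal cells, leaving the carcinoma dose and the preparation unchanged, and begin future trials near this ratio. Avoid cutting the carcinoma inoculum, which raises the ratio. Postpone extra purification or culture until you have a dose that works.

Verification: Experience differs among laboratories, and a different tumor needs its own titration. Run 0, 0.1, 1, and 2 stromal cells per carcinoma cell in parallel, optionally with 0.03, using about a dozen mice per group. Weigh tumors after roughly two weeks, and repeat the most effective ratio independently with a matched number of CD45-positive cells as a control.

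If the problem persists: Record that no suppression was detected in this model, and list the doses covered.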